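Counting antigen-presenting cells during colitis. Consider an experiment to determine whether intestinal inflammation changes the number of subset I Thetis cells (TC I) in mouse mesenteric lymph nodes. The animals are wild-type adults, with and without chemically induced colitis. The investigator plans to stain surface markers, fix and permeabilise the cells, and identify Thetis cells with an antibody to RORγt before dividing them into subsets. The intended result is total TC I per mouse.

The detail that matters is that every cell must stain for RORγt to be counted, although TC I have the least of this protein among the four subsets. In healthy two-week-old mice, about 40–50% of mesenteric node TC I lack Rorc-Venus signal, and most of those also go unmarked by RORγt-Cre. The corresponding loss with antibody staining, in adults or during inflammation is not established, so it should be measured within the experiment.

Starting with viable singlets, remove Siglec-F-high cells and cells expressing TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C. Retain the MHCII-high, NCAM1-positive population, preferably within a CD45-positive gate to exclude neural and stromal cells. Count this population in each stained sample both with and without the RORγt condition. The difference is the number of candidate TC I that the antibody gate would omit.

An RORγt-positive count alone cannot distinguish changed expression from changed abundance. Compare the colitis and control groups on the full population, and tabulate its stained and unstained fractions alongside.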